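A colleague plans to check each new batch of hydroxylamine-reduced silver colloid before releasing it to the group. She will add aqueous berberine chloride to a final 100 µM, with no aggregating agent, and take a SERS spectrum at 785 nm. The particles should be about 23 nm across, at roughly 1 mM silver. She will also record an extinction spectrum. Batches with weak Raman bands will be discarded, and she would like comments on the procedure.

The dose should change, because this check could discard good colloid. Under these conditions berberine's signal peaks near 1 µM. It is weaker at 0.5 and 5 µM and lies on a low plateau from 10 to 100 µM. Her generous addition therefore loses signal.

Before fixing the procedure, she should scan 0.1, 0.5, 1, 5, 10 and 100 µM on a single batch and compare band areas at 1242–1308 cm⁻¹. No berberine signal is expected at 0.1 µM with this setup. The time after mixing must be equal throughout, since fading over a day differs between concentrations.

The extinction spectrum should not decide the dose. The aggregate band near 700 nm is distinct at 10 µM but not at 100 µM, although both give similar SERS signals, and it is not an established predictor.

For the routine check, I recommend one volume of 20 µM berberine chloride in nineteen volumes of colloid, measured immediately. If a batch looks weak, she should run closely spaced dilutions on fresh portions, and map the curve before rejecting it if the signal rises or stays flat.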